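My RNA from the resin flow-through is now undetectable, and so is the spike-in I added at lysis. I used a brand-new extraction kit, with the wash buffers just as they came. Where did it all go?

It most likely went down the drain with the washes. Many kits supply their wash buffers as concentrates, and without added ethanol they strip RNA off the column. Losing a spike-in added at lysis points to the extraction or detection, since it never met the resin.

1. Read the wash bottle labels. If they require ethanol, add the stated volume of 96 to 100% ethanol, adjusting for any buffer already used, then mix and mark the lids.
2. If they are ready to use, check that you added any alcohol required before loading the column, and carrier RNA if specified. Do the dry spin too, because residual ethanol inhibits RT-PCR.
3. Test the corrected kit on spike-in alone in clean buffer, and assay an equivalent amount of unextracted spike-in alongside. If only the extracted one fails, the kit or procedure is still at fault, so switch lots or use TRIzol LS. If both fail, suspect the spike-in stock or assay.

Once the control works, re-extract from retained flow-through or lysate. Judge recovery by RT-qPCR, as these samples can fall below Qubit or NanoDrop limits even when all is well.

If you happened to save the wash waste, you may be able to precipitate some RNA with salt, alcohol and glycogen, but the used columns are unlikely to hold much.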